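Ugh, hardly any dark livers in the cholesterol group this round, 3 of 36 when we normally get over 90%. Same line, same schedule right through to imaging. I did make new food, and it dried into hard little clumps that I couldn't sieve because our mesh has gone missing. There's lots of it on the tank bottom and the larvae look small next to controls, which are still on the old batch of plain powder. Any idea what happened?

Your new food is almost certainly too coarse and hard for them to eat. Leftovers on the bottom and small larvae both point to underfeeding, so they took in too little cholesterol to load the liver.

1. Grind the food with a mortar and pestle once it is completely dry, and replace the mesh. Aim for the same size as your plain powder, usually under about 100 microns. A 100 micron cell strainer makes a good stand-in.
2. Test it by giving a few larvae the reground food and a few the clumps, then checking their guts after 30 to 60 minutes. Full guts only with the powder confirm the cause.
3. Siphon out the leftovers and change the water, since rotting food can also slow growth. Check ammonia if the tanks are static.
4. Remake the batch if it smells of solvent, stays tacky or is still refused. Recheck the cholesterol weight and stir as it dries, because clumping can also leave the cholesterol unevenly distributed.

I'd repeat with fresh larvae, as extra feeding won't make these stunted ones comparable with the controls. Make the control food alongside the new batch, with the same solvent treatment and sieving, and check gut filling on the first day or two so a bad batch doesn't cost you another round.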